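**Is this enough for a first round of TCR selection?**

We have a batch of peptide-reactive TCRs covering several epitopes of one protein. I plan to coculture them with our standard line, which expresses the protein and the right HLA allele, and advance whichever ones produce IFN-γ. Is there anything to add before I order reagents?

Add more targets now. One line can present some epitopes adequately and others too sparsely for a moderately avid TCR, costing you a whole specificity. Use at least two unrelated cell backgrounds with the right HLA and full-length antigen, include a high expresser, and pair them with antigen-negative controls. Read killing as well as IFN-γ.

Discard a nonresponder only when another TCR against its epitope specifically recognizes that target. The evidence for such misses is narrow and their cause unsettled, but comparing your targets will show whether they affect your protein.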